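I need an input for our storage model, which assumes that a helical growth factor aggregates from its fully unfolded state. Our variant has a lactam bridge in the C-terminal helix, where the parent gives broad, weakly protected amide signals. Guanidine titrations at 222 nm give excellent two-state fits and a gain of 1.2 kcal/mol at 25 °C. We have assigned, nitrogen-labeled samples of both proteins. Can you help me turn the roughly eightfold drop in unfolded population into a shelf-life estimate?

A titration at 222 nm arises from the summed signals of all the helices, including any that melt independently. Overlapping transitions can merge into one curve that fits two states beautifully. Your bridge anchors a helix that looks labile, so it could move that curve while leaving the fully unfolded population almost unchanged. Eightfold is a likely ceiling, and the real factor could be below two. Measure it by native-state hydrogen exchange before modeling.

1. Map the parent's most protected amides, and confirm that the bridged segment lies outside that group. Burial alone does not settle this.

2. Match pH, buffer and temperature between CD and exchange, and check for self-association. A co-solvent can weaken dimers but may hide local differences.

3. Plan for nearly equal core rates. Sample both proteins on one schedule, densely from a quarter of the parent's core half-life to three half-lives, with a few late points in case the gain is large. Aim for 5% precision, which resolves rates about 30% apart.

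4. Record early one-dimensional spectra for fast amides near the bridge, where effects may be larger. Follow slow amides with serial two-dimensional spectra.

5. Calculate PF = k_intrinsic/k_observed. Under EX2 conditions, where reclosing outpaces chemical exchange, ΔΔG = RT ln(PF_variant/PF_parent). Use only the most protected core amides, and report the others separately. Multiply your model's unfolded population by exp(−ΔΔG/RT), provided the conditions represent storage.

6. If this gain falls far below the CD value, test for local stabilization through sharper amide lines, more helical chemical shifts and slower proteolysis.

Evidence for this discrepancy is thin and its cause unproven, so use your measured ratio and apply no stock correction. Also measure aggregation directly before quoting a shelf life. Securing one segment can delay aggregation despite a small global gain, which your model would miss.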